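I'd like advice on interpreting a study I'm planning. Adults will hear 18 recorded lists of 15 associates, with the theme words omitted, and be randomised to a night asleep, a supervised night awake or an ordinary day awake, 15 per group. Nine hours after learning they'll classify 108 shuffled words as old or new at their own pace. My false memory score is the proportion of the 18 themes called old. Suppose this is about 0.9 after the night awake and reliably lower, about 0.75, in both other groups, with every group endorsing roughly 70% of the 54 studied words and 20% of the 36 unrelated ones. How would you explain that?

Hearing a list of associates brings its theme to mind, so the theme later feels familiar. Rejecting it takes an effortful check on whether it was actually heard.

Could tired people simply be saying "old" more often? That should also raise acceptance of studied and unrelated words, yet these stay at 70% and 20%, with plenty of room to rise. The same figures argue against generally poorer memory. The excess, about three themes out of 18, is specific to words that fit the meaning of the lists.

If sleeping after learning were what protected people, the daytime group should also do worse, since they had no sleep either, but they match the sleepers. Time of day alone fails too, because the two overnight groups learn and are tested on the same schedule. What distinguishes the high-scoring group is having stayed awake through the night and taken the test in that state. The design doesn't strictly separate changes during that night from effects at the test, which would take a group tested after recovery sleep.

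The best explanation is that sleep deprivation increases false recognition of themes, most likely by weakening the check at retrieval that distinguishes a word that was heard from one that merely fits the gist.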